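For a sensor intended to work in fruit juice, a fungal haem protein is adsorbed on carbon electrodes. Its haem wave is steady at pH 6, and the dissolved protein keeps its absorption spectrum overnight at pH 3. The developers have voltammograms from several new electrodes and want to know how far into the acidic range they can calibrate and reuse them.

Start with what a peak counts. If N moles of protein are attached and a fraction f exchanges n electrons each, the charge is Q = nFNf, where F is Faraday's constant. Obtain Q by integrating baseline-subtracted current over time.

Suppose handling preserves a fraction h of the active molecules, and acid exposure preserves a further fraction a. A trip into acid and back gives Q(after)/Q(before) = ha. Identical transfers entirely at pH 6 give h. Therefore

a = test recovery / control recovery.

Trusting the overnight spectrum amounts to assuming a = 1. Yet that sample never touched carbon. Acid and a surface together can inactivate a protein for good, apparently by deforming it in place. This explanation is unproven and some proteins escape the problem, so a must be measured.

Secure the pH 6 data, then test pH 5.5, 5.0 and onwards, each with a new film. Calibrate only where a stays at 1 within replicate scatter. Retire unrecovered films, assign no potential to their remnants, and repeat the series whenever the electrode material changes.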